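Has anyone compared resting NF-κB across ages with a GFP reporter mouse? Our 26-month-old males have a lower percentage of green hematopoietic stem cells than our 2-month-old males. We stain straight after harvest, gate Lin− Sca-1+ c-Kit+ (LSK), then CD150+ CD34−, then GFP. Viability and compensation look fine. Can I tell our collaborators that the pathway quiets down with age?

Your CD150+ CD34− gate selects for an identity that activation can change. Old cells with strong signaling may differentiate beyond it, while mild chronic signaling may never register as GFP. Activity could actually be higher.

Base your message on freshly isolated cells: phospho-p65 Ser536 in pooled LSK, plus stem cell Il6 mRNA and surface IL-6R and TLR4. Say "quieter" only if those are down.

Before reading anything into GFP, see whether stem cells lag behind CD34+ LSK progenitors specifically in old males. Then confirm that both ages light up after eight hours of 200 ng/ml LPS with 1 µg/ml Pam3CSK4, against untreated LSK aliquots. Finally, grow 500 green and 500 nongreen stem cells per age in methylcellulose, replate 5,000 cells after twelve days, and take one minus the green-to-nongreen ratio of secondary colonies.

If that deficit widens with age, induction holds and endogenous markers rise, you may be losing activated cells. The idea rests on just one reporter line, and you would have to trace the cells to prove it.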